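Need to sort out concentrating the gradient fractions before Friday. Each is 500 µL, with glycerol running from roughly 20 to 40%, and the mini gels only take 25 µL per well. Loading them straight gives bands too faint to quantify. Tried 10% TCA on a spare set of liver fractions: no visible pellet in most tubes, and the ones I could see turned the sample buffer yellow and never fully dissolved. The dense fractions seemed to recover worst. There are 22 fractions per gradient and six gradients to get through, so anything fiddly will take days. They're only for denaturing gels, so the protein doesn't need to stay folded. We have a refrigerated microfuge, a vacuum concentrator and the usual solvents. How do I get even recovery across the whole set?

I'd stay with TCA, but dilute the fractions, add deoxycholate as a carrier and wash with acetone. Dilute protein precipitates poorly on its own, and glycerol slows pelleting, which explains your dense fractions. The yellow colour was leftover acid, which also hinders dissolving.

Put each fraction in a 2 mL tube with 1 mL of water containing 0.03% sodium deoxycholate and leave on ice for 15 minutes. Add 170 µL of 100% (w/v) TCA, vortex and leave for at least 30 minutes more. Spin at full speed for 20 minutes at 4°C, hinges outward so you know where the pellet is. Aspirate, add 1 mL of ice-cold acetone, vortex and spin for 10 minutes. The pellet will shrink or vanish as the deoxycholate dissolves, so keep your tip away from that wall.

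Air dry for about five minutes, since overdried pellets barely dissolve. Add 25 µL of 1x sample buffer, rinse it over the hinge side and shake at 70°C for 10 minutes. If any stay yellow, add 1 M Tris base 1 µL at a time until blue. Loading it all gives you up to twenty times your current signal.

One gradient fits a 24-place rotor, so with a repeating pipette and staggered batches, all six should take about a day. First, put equal amounts of lysate into 20% and 40% glycerol buffer, precipitate both and run them beside the same amount loaded directly. If the 40% sample still lags, bring all fractions to the same glycerol concentration and spin longer. Spiking each real fraction with 1 µg of BSA lets you spot lost pellets by total protein stain.

If recovery remains patchy, bind the protein to about 10 µL of StrataClean resin and elute in sample buffer. Skip the vacuum concentrator, which leaves glycerol syrup, and methanol/chloroform, which is too laborious for 132 tubes. For blots, pooling neighbouring fractions halves the work if you can spare the resolution.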